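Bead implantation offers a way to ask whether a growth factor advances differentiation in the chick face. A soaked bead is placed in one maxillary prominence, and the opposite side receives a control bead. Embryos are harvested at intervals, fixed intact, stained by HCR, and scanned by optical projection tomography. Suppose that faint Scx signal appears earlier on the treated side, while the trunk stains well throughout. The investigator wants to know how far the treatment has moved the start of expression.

The comparison hinges on a blank control side, in dense facial mesenchyme stained whole for a weak transcript. Such preparations can overlook early expression, so a bead that merely raises Scx may appear to start it sooner. Trunk staining cannot certify that blank, and neither can a stronger probe mix. Freeze unfixed heads, section serially through both prominences, fix on the slide, and repeat the HCR. Date each side against no-probe controls, sampling earlier until sections are negative. The size of the error in chick is uncertain, so compare both preparations at one stage.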